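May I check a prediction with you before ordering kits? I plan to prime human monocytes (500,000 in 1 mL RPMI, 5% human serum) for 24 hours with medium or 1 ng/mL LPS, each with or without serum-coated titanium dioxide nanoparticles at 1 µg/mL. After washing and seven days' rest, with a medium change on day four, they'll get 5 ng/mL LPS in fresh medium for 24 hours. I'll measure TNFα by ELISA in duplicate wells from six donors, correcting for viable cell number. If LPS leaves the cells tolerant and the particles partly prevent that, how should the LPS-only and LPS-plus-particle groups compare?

The LPS-plus-particle group should release more TNFα per viable cell than the LPS-only group. If the particles only partly prevent tolerance, it should still fall below the medium-primed cells, so the order would be medium highest, LPS plus particles in between, and LPS alone lowest.

That follows because tolerance blunts the response to a second LPS exposure, and TNFα is among the most strongly suppressed cytokines. Anything that weakens tolerance gives some of that response back.

I did wonder whether cells still secreting from the first stimulation could pass for cells responding better to the second. For that to happen, they would need to be making substantial TNFα more than a week after priming. But TNFα production peaks within hours of LPS exposure and has largely shut down within a day or so. You then wash, change the medium on day four and challenge in fresh medium, so the earlier cytokine is gone. Some particles will remain inside the cells, but serum-coated titanium dioxide at 1 µg/mL is a weak stimulus, and any trickle of secretion should be small beside the response to 5 ng/mL LPS. I would read the final supernatant as a response to the challenge.

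For the analysis, average the duplicates, correct for viable cells and compare the groups within each donor, since absolute TNFα output varies widely between people. Your sample size is six, and a paired analysis of log-transformed values suits it. First confirm that LPS priming lowered the response relative to medium, then test LPS plus particles against LPS alone. The particle-only group will tell you whether the particles specifically weaken tolerance or raise responsiveness generally.

Your four conditions in duplicate across six donors give 48 supernatants, so order enough wells for those, the standards and a dilution trial, as the medium-primed samples may exceed the standard curve.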